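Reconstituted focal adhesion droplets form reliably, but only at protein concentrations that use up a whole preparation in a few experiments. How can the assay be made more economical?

Shrink the volume first, because that saves protein without changing the droplets. Use 2 to 5 µl in small silicone wells or under an imaging spacer, sealed against evaporation. At 5 µM, a 3 µl sample of a 100 kDa protein takes just 1.5 µg. Passivate the glass with PEG and use low-binding tubes, since surface losses matter more at this scale. Freeze single-use aliquots, and label only a few percent of the protein.

Next, lower the concentration needed. Try 50 to 75 mM salt, counting carryover from the stocks, and then 1 to 3% PEG 8000, against a twofold protein dilution series. Titrate components separately, as the scarce one may not need to be equimolar. Work at about twice the threshold, and confirm that droplets still fuse and recover after bleaching, since both changes can make them more solid.

If that isn't enough, strengthen the interactions. Depending on your mixture, activated vinculin or phosphorylation of scaffolds such as paxillin or p130Cas can promote assembly, although this is less suitable if you are studying activation itself.

The largest saving may come from supported bilayers carrying PIP2 or His-tagged integrin tails, which concentrate the proteins and can give clusters at submicromolar levels. Choose these if membrane-bound condensates suit your question, and keep bulk droplets for measurements such as fusion.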